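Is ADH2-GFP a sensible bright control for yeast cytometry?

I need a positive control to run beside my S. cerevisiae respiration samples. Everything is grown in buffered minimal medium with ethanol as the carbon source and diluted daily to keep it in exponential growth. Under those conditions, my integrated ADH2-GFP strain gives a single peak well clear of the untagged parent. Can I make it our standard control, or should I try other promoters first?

Best answer: Yes, use it. ADH2 can disappoint when people see it shine on ethanol and then expect equal brightness from a minimal-medium culture that has used up its glucose. Your cells grow continuously on ethanol and never make that switch, and you checked the signal under the conditions you will use. There is no need to screen more promoters. Keep the dilution schedule and cytometer settings consistent, and run the untagged parent each time to define background.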